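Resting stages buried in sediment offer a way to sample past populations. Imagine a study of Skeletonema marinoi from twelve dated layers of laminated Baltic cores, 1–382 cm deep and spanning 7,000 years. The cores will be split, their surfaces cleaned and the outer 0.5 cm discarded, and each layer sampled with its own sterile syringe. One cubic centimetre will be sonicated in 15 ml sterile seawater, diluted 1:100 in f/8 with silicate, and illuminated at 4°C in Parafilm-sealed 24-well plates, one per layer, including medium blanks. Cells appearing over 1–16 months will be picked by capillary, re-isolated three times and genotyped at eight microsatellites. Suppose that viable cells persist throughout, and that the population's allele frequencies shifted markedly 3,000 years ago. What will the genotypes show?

My first thought is whether a cell picked from an old layer really came from it. Young sediment is probably much richer in viable cells, and months of culture give a stray one time to grow. To erase a marked shift, though, strays would have to supply a large share of the deep isolates. Coring smear lies mainly at the surfaces being removed, each layer has its own syringe, and intact laminae argue against natural mixing. Separate sealed plates close the easy route between layers during culture, while blanks would expose contaminated medium. Re-isolation wouldn't remove a contaminant already picked, but I can see only an occasional intruder getting that far.

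Could I mistake one clone for a population? Sonication and dilution separate the resting cells, but descendants within a well may be identical. Eight polymorphic microsatellites should distinguish most independent clones in this diverse species, so I can count repeats once. The same genotype appearing in distant layers would also flag transfer between cultures.

I also wonder about selection, since I only see cells that survive burial and wake up. To hide or invent the shift, that ability would need to be strongly associated with alleles at several largely neutral loci, which seems unlikely in a sexually recombining population. I would expect it mainly to reduce the number of deep isolates, making their frequencies less precise.

So I expect the genotypes to recover the shift. Independent isolates should mostly have distinct multilocus genotypes, with layers older than 3,000 years differing in allele frequencies from younger layers more than layers on the same side differ from each other. Many alleles may still be shared, and the change can be dated only to the interval between the two sampled layers that bracket it.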